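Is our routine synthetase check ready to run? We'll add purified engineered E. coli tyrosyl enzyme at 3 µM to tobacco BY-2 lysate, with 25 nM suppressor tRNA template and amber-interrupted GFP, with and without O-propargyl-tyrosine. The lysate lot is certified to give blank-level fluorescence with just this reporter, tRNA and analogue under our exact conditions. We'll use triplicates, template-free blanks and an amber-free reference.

Many would worry about synthetase expression competing with the reporter for ribosomes, but you are supplying purified protein.

The subtler issue is that you're testing an enzyme inside an extract containing others like it. If those perform the same reaction, their output gets mistaken for yours. This happens with 4-azido-phenylalanine, which gives suppression in BY-2 without added synthetase, probably through host charging, so that even dead enzyme can pass an analogue-omission test.

For that to mislead you, however, the lysate must produce appreciable signal from tRNA and analogue alone. Your lot's certification covers precisely that reaction and puts it at background. Any clear signal in your complete wells is therefore already an increase over a reaction lacking only the synthetase.

Run it as written. Subtract the blank, compare wells with and without analogue, and take a reproducible analogue-dependent signal as evidence that your enzyme works.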